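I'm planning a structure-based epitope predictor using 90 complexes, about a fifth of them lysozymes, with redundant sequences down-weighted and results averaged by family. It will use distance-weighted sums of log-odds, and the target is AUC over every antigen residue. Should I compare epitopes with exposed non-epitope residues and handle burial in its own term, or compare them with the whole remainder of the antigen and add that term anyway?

Best answer: Many readers will flinch at all those lysozymes, but your weighting and family averages already keep them from dominating.

Look instead at whether the negatives you learn from are the ones you'll be marked on. When a frequency table is built against difficult negatives alone, it stops recording what distinguishes the easy ones, although rejecting those still earns points.

Your easy negatives are the protein interior. Its amino acid mix is very unlike an epitope's, whereas ordinary surface is quite similar. Your first option thus leaves the spatial sum with little to work on, and it gets worse as the accessibility cutoff rises from 1% to 10%. You might expect the burial term to compensate, but geometric exposure doesn't restore the full performance even after refitting. You could end up deciding that propensities are barely useful.

Take the second option, and leave buried residues in the background. Fit the table within homology-split training folds, and sum it with weights of 1 − 0.8d/k, where d is the Cα distance and k the radius. Search k from 4 to 28 Å, expecting a best value around 22. For burial, start with the negated neighbour count in the half-sphere facing the side chain, and tune its weight as a small supplement to the unfiltered sum.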